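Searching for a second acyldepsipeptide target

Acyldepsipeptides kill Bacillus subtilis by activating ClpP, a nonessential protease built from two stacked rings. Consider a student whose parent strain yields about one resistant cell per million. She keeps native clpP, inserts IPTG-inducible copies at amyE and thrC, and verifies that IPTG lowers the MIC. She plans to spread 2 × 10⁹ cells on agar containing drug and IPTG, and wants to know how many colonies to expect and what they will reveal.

She should prepare for about 2,000 colonies, the number of cells multiplied by the single-copy frequency. Multiplying three frequencies predicts none, but treats every mutation as recessive. In fact, commonplace assembly defects can be dominant. A subunit unable to join the two rings can still enter a ring, stranding its normal neighbors there.

Gene counts also misrepresent dosage. The drug induces the stress-responsive native promoter, whose output can far exceed that of both inserts. Native mutations therefore tend to give high resistance, and insert mutations intermediate resistance.

The work proceeds in three stages. First, immunoblot both strains with and without IPTG, in the presence and absence of drug, to estimate contributions during exposure. Second, plate 10⁷ to 10⁸ cells from independent cultures of each strain, and reconsider the design if their frequencies match. Third, measure MICs over a wide range with inocula well below 10⁶ cells, and sequence each copy and promoter in representatives of every class. Only isolates with all copies intact warrant genome sequencing.

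These expectations rest on limited evidence, and the share of mutations at each locus must be determined directly.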